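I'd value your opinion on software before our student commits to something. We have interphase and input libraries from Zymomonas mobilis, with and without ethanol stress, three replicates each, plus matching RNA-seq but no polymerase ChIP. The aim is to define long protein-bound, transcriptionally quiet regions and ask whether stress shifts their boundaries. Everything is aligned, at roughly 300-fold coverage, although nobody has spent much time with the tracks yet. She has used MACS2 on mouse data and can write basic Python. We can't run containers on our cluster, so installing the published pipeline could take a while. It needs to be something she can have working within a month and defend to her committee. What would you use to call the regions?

I'd write a short Python script following the published IPOD-HR domain-calling approach.

1. Calculate depth-normalised log2(interphase/input) in 50 bp bins with deepTools, then take a 500 bp rolling median.
2. Inspect silent AT-rich islands first, because some protein-DNA complexes are depleted from the interphase, and Zymomonas could go either way. If they form broad troughs despite good input coverage, call both signs separately, treating troughs as candidates for binding.
3. Keep stretches of at least 1 kb in the most extreme 10% in two of three replicates, checking 25% for sensitivity.
4. Require low RNA-seq expression, acknowledging that this doesn't replace polymerase subtraction.
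5. Accept boundary shifts only when they exceed replicate variation, and test the changed segments in edgeR with a fraction-by-stress interaction.

Recovering published E. coli domains would give her a good defence. MACS2 with --broad --nomodel --keep-dup all is a useful cross-check for enriched regions only.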